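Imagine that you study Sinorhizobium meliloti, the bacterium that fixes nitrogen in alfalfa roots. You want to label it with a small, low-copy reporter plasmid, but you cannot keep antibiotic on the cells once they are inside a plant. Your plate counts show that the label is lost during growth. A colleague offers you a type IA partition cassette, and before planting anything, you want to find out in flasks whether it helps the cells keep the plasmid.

Most of us would paste it in and start counting. But think about what ParB does. It loads at parS and moves along the DNA, sometimes for kilobases, and can silence the genes it covers. On a small plasmid, those may be the replication genes. So you can improve segregation, damage replication and conclude that nothing happened. A terminator stops RNA polymerase, but it won't stop ParB, and you can't be sure a spacer is long enough.

Instead, we park a protein in the way. Draw a lac operator, a cloning site, the whole operon with its promoter and accessory genes, parS, another cloning site and another operator. Make both operators the symmetric, tight-binding kind. Now draw the origin, replication genes, marker and reporter outside that stretch.

Are we finished? No, and this is the part to remember. An empty operator blocks nothing. You must put lacIq on the plasmid to supply plenty of LacI. That can be the difference between losing the plasmid from nearly every cell and keeping it in most. For the same reason, leave out lac inducers. If your cassette needs IPTG, titrate it and use as little as works.

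At the bench, first confirm that your rebuilt empty vector is still lost quickly. Then take four plasmids: empty and cassette-bearing, each with and without lacIq. Grow three independent cultures apiece without selection. At 0, 20 and 40 generations, plate without antibiotic and divide the colonies carrying plasmid by all the colonies. Verify your reporter by replica plating, and measure copy number by qPCR. If the cassette helps only alongside lacIq, spreading was probably hiding its effect.

I should add that support for this trick is thin and comes from E. coli, and the blockage itself is inferred. Species differ, so run all four plasmids in Sinorhizobium before you trust it.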